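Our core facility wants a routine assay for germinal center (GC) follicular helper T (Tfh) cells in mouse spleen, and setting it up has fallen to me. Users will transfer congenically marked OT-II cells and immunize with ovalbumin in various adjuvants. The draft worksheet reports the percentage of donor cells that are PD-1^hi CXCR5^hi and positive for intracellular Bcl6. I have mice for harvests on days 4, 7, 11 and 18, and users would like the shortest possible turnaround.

Build the assay around Bcl6 intensity and proof of GCs, and let those decide the harvest day. That will be my advice, because the draft could reward an adjuvant for priming alone. In influenza-draining nodes, cells reach the high gate before GCs form, with the intermediate Bcl6 that dendritic cells induce. Much higher levels come later and require B cells. Both stages pass a positive cutoff.

Not every lab sees the same pattern, and spleen after protein immunization may keep another schedule. I'll use my four harvests to check it and measure the fold change.

First, I'll divide each spleen, counting GC B cells in one piece and imaging GL7+ IgD-negative areas in the other. Next, I'll lock a template that separates CD44^hi CD4+ donor cells into CXCR5-negative, intermediate and high gates.

Then I'll export Bcl6 mean fluorescence intensity (MFI) for each gate, with naive host CD4+ cells as the baseline. The worksheet will compute (high MFI − naive MFI) / (intermediate MFI − naive MFI). I expect roughly 1 ahead of GCs and well over 1 at their height. It will show raw values too, since the intermediate reference can drift.

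The GC-Tfh box gets filled only when the spleen has GCs and high-gate Bcl6 stands clearly above intermediate. I'll plot that frequency against GC B cells to see that they move together.

Finally, for harvests after the initial expansion, I'll examine Tigit and IL-7Rα within the intermediate gate. Earlier on, Tigit may be too widespread to help. Tigit+ IL-7Rα-negative cells tend toward GC-Tfh and the reverse phenotype toward memory, so Bcl6 should rank GC-Tfh first, Tigit+ second and Tigit-negative last. That ranking won't prove lineage.

I'll recommend sampling near each adjuvant's GC peak, since Bcl6 can drop as GCs fade.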